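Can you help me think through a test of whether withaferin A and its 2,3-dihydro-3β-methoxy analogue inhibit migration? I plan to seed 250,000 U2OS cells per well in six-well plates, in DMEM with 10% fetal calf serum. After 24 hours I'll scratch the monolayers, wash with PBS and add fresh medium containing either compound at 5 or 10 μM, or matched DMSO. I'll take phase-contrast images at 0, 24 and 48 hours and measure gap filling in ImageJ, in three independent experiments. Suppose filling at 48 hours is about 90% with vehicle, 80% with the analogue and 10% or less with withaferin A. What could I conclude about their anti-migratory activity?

Let's start with what fills a scratch: cells have to stay alive and attached, crawl inwards and, over 48 hours, divide. Losing any of those leaves a gap, so we need to ask what these doses do besides affecting movement.

Withaferin A is a reactive electrophile whose ring A enone attacks protein cysteines. In cancer lines such as U2OS, it typically causes arrest and death at roughly one micromolar, give or take a few fold, over a day or two. At 5 to 10 μM for 48 hours, we are probably well into the lethal range, even with serum. We should expect rounding, detachment and extensive death, which could account for the whole drop from 90% to 10%. The monolayer far from the scratch should show this, and the gap may even widen.

The analogue has a methoxy group added across that reactive double bond and is much less toxic. So at equal concentrations we are probably comparing dying cells with living ones, which matched DMSO can't correct for.

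Then we have division. U2OS cells double roughly every day or slightly longer, so modest growth slowing could explain 80% against 90%. That small difference could also be ordinary scratch variation, and a nearly closed control compresses any real effect.

We could conclude that withaferin A prevents gap filling at these doses, most likely through cytotoxicity, while the analogue has little effect. We couldn't claim specific anti-migratory activity for either. To test that, we should first titrate withaferin A from about 0.05 to 1 μM at the same density and serum level, and choose doses that preserve attached cell numbers and at least 90% viability. We would then scratch confluent monolayers and image over 12 to 24 hours with a dead-cell stain, suppressing division or tracking individual cells. The analogue should be tested at both matched and higher non-toxic doses. Slower movement of healthy cells would support the claim.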